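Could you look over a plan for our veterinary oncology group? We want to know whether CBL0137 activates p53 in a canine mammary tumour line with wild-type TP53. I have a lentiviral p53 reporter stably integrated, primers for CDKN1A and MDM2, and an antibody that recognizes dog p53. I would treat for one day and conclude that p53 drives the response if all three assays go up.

Add a p53-deficient version of your line. In human cells, CBL0137 turns on an integrated reporter without p53 and induces its target genes largely without it. All three assays can therefore rise even when the transcription doesn't need p53. I wouldn't be surprised to see that in dog cells, but outcomes aren't uniform across labs, so find out directly.

First, knock out TP53 in your reporter line and pool several verified clones, or express dominant-negative p53.

Next, give both populations 24 hours of vehicle, CBL0137 in small steps through and beyond 0.5–1.5 μM, or Zeocin starting at 500 μg/ml. Zeocin should raise your reporter and transcripts only where p53 works.

Then tabulate absolute gains alongside fold changes for each population. Losing p53 can cut basal reporter output by hundreds of times, which makes folds alone deceptive.

With the Zeocin control behaving, write "p53-dependent" for each response that vanishes in the deficient cells, and describe a p53-independent component for each that stays clearly above vehicle and background.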